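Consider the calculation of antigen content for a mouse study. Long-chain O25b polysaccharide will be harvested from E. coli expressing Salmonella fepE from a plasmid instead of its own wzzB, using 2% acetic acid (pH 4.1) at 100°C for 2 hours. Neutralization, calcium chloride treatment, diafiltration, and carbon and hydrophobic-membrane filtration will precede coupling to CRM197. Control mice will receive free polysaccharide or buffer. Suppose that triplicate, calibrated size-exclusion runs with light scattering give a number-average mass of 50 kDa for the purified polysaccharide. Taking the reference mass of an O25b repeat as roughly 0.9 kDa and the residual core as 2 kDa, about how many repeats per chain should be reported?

The calculation needs the mass of an average chain and the mass of one repeat. Number-average mass is the right quantity for counting repeats per chain, and light scattering measures it without assuming that your polysaccharide has the same shape as a column standard.

One question is whether the reference repeat still applies when Salmonella FepE replaces WzzB. Gaining or losing one sugar per repeat would shift its mass by roughly 15 to 20%, enough to move the answer by about ten repeats. However, the host's own glycosyltransferases assemble each repeat before it is flipped across the inner membrane, and the host's Wzy joins the repeats together. FepE regulates how long that polymerization continues and does not select the sugars or their linkages. You should therefore get longer chains of the same O25b unit.

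The hot acetic acid also deserves a thought. It preferentially cleaves the very labile Kdo linkage to lipid A, leaving the O-antigen backbone largely intact, and any shortening is already reflected in the mass you measured after purification. Some O-acetyl groups could be lost, but even removing one from every repeat would subtract only 42 Da, or about 5%. That would add two or three repeats to the estimate, which is comparable to the rounding in your 0.9 kDa figure.

Subtracting the core and dividing gives (50 − 2)/0.9 = 53.3, so report a number average of about 53 repeats per chain for the purified polysaccharide before coupling to CRM197, stating the assumed repeat and core masses.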